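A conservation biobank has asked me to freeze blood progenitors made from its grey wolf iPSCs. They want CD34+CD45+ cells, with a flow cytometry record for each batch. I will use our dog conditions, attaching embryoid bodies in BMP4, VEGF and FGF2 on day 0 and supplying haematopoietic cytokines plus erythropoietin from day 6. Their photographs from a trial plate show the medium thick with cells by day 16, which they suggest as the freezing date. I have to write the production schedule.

The decision that matters most is to collect much earlier, probably near day 7. Under these conditions, dog CD34+CD45+ cells accompany the very first round cells on days 6–7, right at the medium switch, and can be absent by day 9. What accumulates after that is overwhelmingly erythroid. Freezing on day 16 could give the biobank full vials with almost none of the cells it ordered.

Wolves are close relatives of dogs, but even the dog schedule has a narrow basis, so I need to establish the timing in this line.

1. I will aggregate on day −1 and count every date from attachment.
2. I will check that the antibodies recognise wolf cells, then stain pilot wells on days 5, 6, 7, 8 and 9. If the population is still growing, I will continue daily. Three-day gaps could skip it entirely.
3. I will analyse floating and adherent cells separately, using yield = viable cells per well × fraction positive for both markers. The peak determines the harvest, and I expect it about a day after round cells become visible.
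4. If the sorter is available only once, I will start three batches on consecutive days so that they straddle that peak, provisionally at days 6, 7 and 8.
5. I will put back any floating cells removed on day 6. Unless the pilot points elsewhere, I will pool them at harvest with the gently dissociated layer, although neither precaution is a proven improvement.
6. I will sort live, single, double-positive cells, because CD34 by itself also captures endothelial-like cells and CD45 by itself captures more mature blood cells.
7. I will meet the vial target by increasing the number of wells while holding the harvest day fixed.
8. I will plate a sample in methylcellulose and read it after 14 days.

If the colonies are mostly small and erythroid, with some macrophage and mixed ones, I will catalogue the cells as primitive-like progenitors and make no claim that they are definitive stem cells. Should we later drop erythropoietin, add stromal cells or adopt a definitive protocol, I will map the window again.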